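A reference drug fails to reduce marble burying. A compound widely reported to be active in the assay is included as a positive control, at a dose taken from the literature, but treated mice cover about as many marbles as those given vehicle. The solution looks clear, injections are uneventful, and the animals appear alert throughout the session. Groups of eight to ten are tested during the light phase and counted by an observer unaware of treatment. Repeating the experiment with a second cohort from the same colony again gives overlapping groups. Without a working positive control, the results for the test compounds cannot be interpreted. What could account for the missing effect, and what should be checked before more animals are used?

Most likely, the published dose or timing does not give enough exposure in this strain. Two negative cohorts make chance less likely, but check the vehicle scores first, since they show whether an effect was detectable at all.

1. The regimen may not transfer. Compare strain, sex, route and pretreatment interval with the source. Thirty minutes is usual after intraperitoneal injection, and effective doses vary severalfold between strains. Normal alertness does not exclude an active dose.

2. The baseline may be unsuitable. Vehicle mice should bury roughly 10 to 15 of 20 marbles. If they bury few, use 5 cm of fine wood bedding for 30 minutes. If they bury nearly all, shorten the session, because the ceiling can hide reduced digging.

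3. The solution may be underdosed or degraded despite looking clear, especially if both cohorts shared a stock. Have someone recheck the salt correction, dilution and injection volume, then prepare it fresh.

4. Variability may be masking a modest effect. Calculate the confidence interval across both cohorts, and score digging time from any existing video.

Once these checks are done, run a small pilot with vehicle, the original dose and a higher tolerated dose, measuring locomotion too. If that fails, try another established control, such as fluoxetine at 10 to 20 mg/kg. If neither works, validate in C57BL/6J mice before resuming compound testing.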